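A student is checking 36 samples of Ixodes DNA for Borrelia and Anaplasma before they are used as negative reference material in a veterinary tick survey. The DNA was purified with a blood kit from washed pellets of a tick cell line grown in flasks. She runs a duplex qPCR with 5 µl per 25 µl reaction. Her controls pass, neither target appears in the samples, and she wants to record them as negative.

Question 1: When are negative results from tick DNA especially doubtful?

Answer: Ticks removed from hosts, including flat ones, can completely suppress individual targets. They warrant about 2 µl of template, validated by counting spike failures across dozens of extracts.

Question 2: Does that concern apply here?

Answer: No. These cells grew in flasks, so no host attachment was involved.

Question 3: What should she do?

Answer: She should keep 5 µl and record both targets as not detected. Because laboratories report differing experiences with inhibition, she can check that her usual controls include a spiked sample.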